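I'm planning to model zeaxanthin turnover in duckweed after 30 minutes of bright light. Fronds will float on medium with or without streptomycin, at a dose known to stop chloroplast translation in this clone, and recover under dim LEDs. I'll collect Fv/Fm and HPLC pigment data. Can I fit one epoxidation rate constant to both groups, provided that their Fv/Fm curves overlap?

Most people would ask whether the drug gets in, but your dose already stops translation.

My concern is that a shared constant assumes the inhibitor changes only its nominal target. When a neighbouring process responds too, the model pushes that change into the wrong parameter. Crediting JNJ303's effect on zebrafish hearts to its advertised potassium channel makes a similar error, since it barely blocks that channel and probably hits something else.

If epoxidation is your responding neighbour, the shared constant will be too low for controls and too high for treated fronds.

In Arabidopsis, pea and tobacco, streptomycin slows epoxidation after mild stress despite overlapping Fv/Fm curves and a nuclear-encoded epoxidase. This looks indirect, and may track blocked photosystem II repair more than accumulated damage. For duckweed, it's only a suspicion.

Fit separate constants. Sample before exposure, at its end and across four hours of recovery, with enough independent cultures to resolve about ten percentage points of de-epoxidation state. Merge the constants only if the confidence interval excludes a difference large enough to matter to your model.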